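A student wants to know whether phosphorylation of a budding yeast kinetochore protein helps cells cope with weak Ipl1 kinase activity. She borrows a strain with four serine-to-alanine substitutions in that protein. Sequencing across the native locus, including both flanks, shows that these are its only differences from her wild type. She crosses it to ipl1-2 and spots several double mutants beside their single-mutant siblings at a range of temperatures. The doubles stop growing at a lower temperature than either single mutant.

**1. The locus differs only at four codons. Why does that matter?**

It means the protein is untagged. An epitope tag on a mutant protein can reverse a genetic interaction, even when the tagged wild type behaves normally.

**2. Should she rebuild the allele?**

No. Rebuilding separates the intended substitutions from a tag, and her allele already carries the substitutions alone.

**3. What can she conclude?**

She can read the plates as usual. The substitutions enhance ipl1-2, which is consistent with phosphorylation helping, although alanines can also affect a protein in other ways.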